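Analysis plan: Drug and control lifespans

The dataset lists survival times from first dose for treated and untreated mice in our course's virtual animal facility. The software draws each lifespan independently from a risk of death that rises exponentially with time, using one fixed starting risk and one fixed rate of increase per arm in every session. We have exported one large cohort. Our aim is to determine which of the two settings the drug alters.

These lifespans arise from an exact Gompertz hazard, a·exp(bt). In living colonies, mixed frailty and changing husbandry may shift a benefit between a and b, so classification requires independent cohorts. Here, every session uses identical settings, and another cohort would only enlarge the sample. Ordinary intervals already cover the sampling error, including the correlation between estimates.

We will therefore fit both parameters in each arm, calculate 95% intervals for the differences in log(a) and b, and identify a setting as altered when its interval excludes zero. No replication is planned.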